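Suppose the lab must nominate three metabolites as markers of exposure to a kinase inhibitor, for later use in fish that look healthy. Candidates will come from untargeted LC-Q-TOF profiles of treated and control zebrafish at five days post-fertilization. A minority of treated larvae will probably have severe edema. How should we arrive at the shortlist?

1. Score and freeze larvae separately. Severely abnormal ones differ metabolically, so pooling could make a marker of edema resemble a marker of exposure.
2. Compare about five singles with five ten-larva pools from one clutch. One larva can match ten in filtered feature count, but this varies between labs.
3. Profile individuals if they measure the metabolites you need precisely enough. Otherwise, use the smallest adequate pools of matching appearance, which keeps phenotypes apart.
4. Shortlist metabolites that also shift in healthy-looking treated larvae, since the markers must work in such fish.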